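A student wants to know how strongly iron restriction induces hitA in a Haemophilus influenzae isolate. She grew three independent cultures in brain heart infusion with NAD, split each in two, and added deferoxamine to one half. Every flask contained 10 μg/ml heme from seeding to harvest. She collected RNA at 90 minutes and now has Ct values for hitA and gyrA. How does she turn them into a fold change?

Cells deprived of heme live on reserves, and their RNA can become erratic before viable counts fall. These cells had ample heme throughout, so that problem does not arise and the usual calculation applies.

Each PCR cycle roughly doubles the product, making starting template proportional to 2^(−Ct). The ratio of hitA to gyrA is therefore proportional to 2^(−ΔCt), where ΔCt is hitA Ct minus gyrA Ct. Dividing treated by untreated gives 2^(−ΔΔCt), where ΔΔCt is treated minus untreated ΔCt. She should average her three ΔΔCt values, convert, and report the spread.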